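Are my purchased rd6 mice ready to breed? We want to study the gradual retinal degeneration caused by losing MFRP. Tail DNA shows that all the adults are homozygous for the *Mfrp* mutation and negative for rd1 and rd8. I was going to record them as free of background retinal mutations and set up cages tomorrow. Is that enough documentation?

That record would clear them of a mutation you never tested. Commercially sourced rd6 mice can carry *Pde6b* rd10, in exon 13, which the exon 7 rd1 assay misses. Two carriers average one-quarter homozygous pups, which lose their outer nuclear layer by six weeks and exaggerate the effect of MFRP loss. Its frequency is unknown, so check yours. Before pairing, amplify exon 13 from each adult, Sanger sequence c.1678C>T, and breed only those showing C alone on the coding strand. Then scan offspring by OCT at four and six weeks for severe thinning or detachment, which can reveal mutations your panel omits.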